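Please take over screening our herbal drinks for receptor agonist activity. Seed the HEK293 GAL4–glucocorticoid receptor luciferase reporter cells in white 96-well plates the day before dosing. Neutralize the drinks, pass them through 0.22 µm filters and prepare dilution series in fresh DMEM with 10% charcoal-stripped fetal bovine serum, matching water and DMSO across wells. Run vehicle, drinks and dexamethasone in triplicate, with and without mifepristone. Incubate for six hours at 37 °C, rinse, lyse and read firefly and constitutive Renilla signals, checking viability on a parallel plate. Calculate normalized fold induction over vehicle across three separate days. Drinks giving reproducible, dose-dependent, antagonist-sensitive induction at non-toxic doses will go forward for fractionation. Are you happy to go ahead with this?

The main question with herbal mixtures is whether something other than receptor activation could raise the normalized signal. Some plant polyphenols inhibit or stabilize firefly luciferase, and anything that lowers Renilla inflates the ratio. However, those effects should generally persist with mifepristone, so they would fail your antagonist criterion, and a falling Renilla signal would show in the readings already being collected. Rinsing before lysis also removes most of the coloured material that could absorb the emitted light.

Liquorice ingredients could act indirectly by slowing cortisol inactivation, but charcoal-stripped serum leaves little cortisol to protect. Mifepristone also blocks the progesterone receptor, which could confuse a reporter driven by shared steroid response elements. Here, transcription depends on the GAL4 fusion, so antagonist-sensitive induction points strongly towards the glucocorticoid receptor. Any partial agonism from mifepristone itself will appear in the vehicle wells that receive it.

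Acidity, microbes and dilution of the medium are handled by neutralization, filtration and matched water. Sugary drinks could still cause osmotic stress at the highest doses, but the dilution series, Renilla signal and viability plate should expose damaging levels. Filtration may remove some poorly soluble material, and some glycosides need gut metabolism to become active. These possibilities limit what a negative result means, but they do not undermine choosing active drinks for fractionation. Six hours should be enough for this direct transcriptional response while limiting secondary effects, and dexamethasone will confirm that in each run.

I am happy to go ahead as planned. I am fairly confident that the risk of advancing an artefact is low, and that drinks meeting all your criteria will be reasonable candidates for fractionation.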